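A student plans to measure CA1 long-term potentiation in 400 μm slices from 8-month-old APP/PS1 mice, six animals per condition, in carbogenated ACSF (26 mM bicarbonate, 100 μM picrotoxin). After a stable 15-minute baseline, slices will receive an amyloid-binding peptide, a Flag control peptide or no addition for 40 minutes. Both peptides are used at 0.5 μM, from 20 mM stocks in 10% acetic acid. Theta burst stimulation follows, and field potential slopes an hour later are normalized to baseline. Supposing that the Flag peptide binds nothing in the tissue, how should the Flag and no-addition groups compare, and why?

Let's start with what the Flag slices receive that the others don't: an inert peptide and a little acetic acid. Acidification can suppress NMDA receptors and weaken potentiation, so we should work out the dose.

Going from 20 mM to 0.5 µM is a 40,000-fold dilution. Ten percent acetic acid is about 1.7 M, which leaves roughly 44 µM in the bath. Against 26 mM bicarbonate, with carbogen holding the CO₂ steady, we consume under 0.2% of the buffer and lower the pH by about 0.001 unit. We would need something nearer a tenth of a unit to worry. The remaining acetate is also far below the millimolar levels at which we might expect metabolic or synaptic effects.

Everything else is shared. Picrotoxin eases induction in both groups, and any impairment from the APP/PS1 genotype remains in both, since Flag binds nothing and so cannot neutralize amyloid.

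We should therefore expect the Flag and no-addition groups to be indistinguishable within experimental scatter. Their slopes should stay steady during the 40-minute application and show similar potentiation an hour after theta burst stimulation, probably less than wild-type slices would. That makes Flag a sound comparison for the amyloid-binding peptide.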